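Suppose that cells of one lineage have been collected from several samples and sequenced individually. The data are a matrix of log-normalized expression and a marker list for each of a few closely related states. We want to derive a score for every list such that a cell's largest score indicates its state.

Mean expression is strongly skewed: most genes are scarce, while a few abundant ones spread over a wide range.

Write a gene's expression in a cell as x = μ + d, its population mean plus a deviation. Subtracting controls and averaging over markers gives

score = mean(marker μ − control μ) + mean(marker d − control d).

Only the second term describes the cell. The first is a constant belonging to the list. Standard scoring draws controls from 25 expression bins, and the broad top bin can make that constant exceed the differences between related states. One label then dominates, even without shared markers.

We therefore choose controls that cancel the first term, which yields Adjusted Neighborhood Scoring. Pool the samples and order genes by μ. Discard markers among the top 50, which cannot be matched. For each list, remove its genes from the ordering, then give each marker the 100 consecutive genes whose average μ is nearest its own. Average the marker-minus-control differences in each cell and select the largest score.

Every score should now average about zero, so it measures relative position and cannot establish that a state exists.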